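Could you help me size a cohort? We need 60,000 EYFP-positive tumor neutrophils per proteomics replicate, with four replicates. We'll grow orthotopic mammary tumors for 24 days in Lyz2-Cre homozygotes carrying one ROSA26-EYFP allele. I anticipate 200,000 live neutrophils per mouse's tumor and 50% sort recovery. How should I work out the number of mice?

Your yield depends on how much of the population carries the label. Coverage established in one setting can shrink in another, leaving perfectly good cells invisible. Human neural progenitors, for example, can glow in a dish yet lose reporter expression as they become neurons in a mouse brain.

For you, the tempting figure is the 60–80% labeling of healthy blood or spleen neutrophils. That suggests one mouse per replicate, and could leave you with a third of the cells required.

Inside mammary tumors, only about 20% of neutrophils may be labeled, even with homozygous Cre. The reason is unknown, and experience elsewhere is mixed, so treat that as a starting estimate. It gives 200,000 × 0.2 × 0.5 = 20,000 cells per mouse, meaning three mice per replicate and twelve overall. Before breeding them all, run a day-24 pilot. Gate neutrophils by surface markers, measure EYFP against a Cre-negative tumor-bearing control, and recalculate with your own fraction, rounding up.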